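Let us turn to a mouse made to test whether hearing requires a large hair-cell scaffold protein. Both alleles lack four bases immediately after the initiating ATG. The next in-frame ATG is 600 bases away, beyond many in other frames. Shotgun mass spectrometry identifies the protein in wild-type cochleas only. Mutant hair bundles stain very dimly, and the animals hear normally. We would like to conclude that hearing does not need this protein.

You can get these very observations from a mouse that still makes it. A message frameshifted so early can escape nonsense-mediated decay, and some ribosomes probably start farther along, despite all those out-of-frame ATGs. The yield can reach roughly a tenth of normal, which shotgun mass spectrometry may miss entirely. That figure comes from just one protein, so your gene could give more, or nothing.

How do we find out? We make an independent null by deleting the gene, verify the locus, and show that the transcript has disappeared. Then comes the step that settles it: we stain wild-type, frameshift and null cochleas side by side. Using mean unsaturated intensities, divide mutant minus null by wild type minus null. That is the fraction remaining. If mutant and null match across replicates, you may call the glow background.

Before that comparison, assume those dim bundles could contain protein, and say that expression is strongly reduced. Normal hearing cannot prove the scaffold dispensable, because a little of it might be enough.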